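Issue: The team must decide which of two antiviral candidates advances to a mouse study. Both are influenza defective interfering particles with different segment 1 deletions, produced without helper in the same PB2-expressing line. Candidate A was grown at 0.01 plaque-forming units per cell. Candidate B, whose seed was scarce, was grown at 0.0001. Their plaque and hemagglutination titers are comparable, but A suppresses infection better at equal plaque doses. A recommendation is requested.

Dropping B now could blame its deletion for a weakness caused by its production. Because the line supplies PB2, particles need no segment 1 to grow or be counted. At B's inoculum, those lacking it probably multiplied with little co-infection to restore it. That alone can weaken suppression more than tenfold.

1. Quantify each candidate's junction in released particles by calibrated, replicated RT-qPCR. Divide by the mean copies of segments 5 and 8. A low ratio with agreeing references suggests loss.
2. Most importantly, remake both under comparable conditions from seed checked for that ratio. Screen 0.1 to 0.0001 in tenfold steps, harvest at each plaque peak, and check for new deletions by RT-PCR.
3. Compare interference in non-complementing cells at a challenge of 0.01, reading plaques on non-complementing cells. A heavy challenge can conceal differences.
4. Rank each candidate's best batch on suppression, supported by RNA and titer.

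Evidence for this effect is limited to one construct, so confirm the ranking with independent batches. MDCK assays with trypsin also largely miss interferon effects that may matter in mice.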